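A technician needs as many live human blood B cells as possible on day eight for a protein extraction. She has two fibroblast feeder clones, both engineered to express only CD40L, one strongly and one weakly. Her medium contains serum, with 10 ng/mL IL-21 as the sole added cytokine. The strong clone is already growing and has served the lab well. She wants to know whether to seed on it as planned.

First check for IL-4, whether added or secreted by the feeders. This culture has neither source.

Yield reflects division minus death. In IL-21 cultures, IL-4 can reduce survival, especially under strong CD40L. Writing I = 1 for IL-4 and H = 1 for high expression, each otherwise zero, gives approximately:

viability = baseline − a·I − c·I·H

Here a is IL-4's cost and c is the extra cost of strong feeders. With I = 0, both losses vanish regardless of H. She should seed on the strong clone as planned and count live cells on day eight.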